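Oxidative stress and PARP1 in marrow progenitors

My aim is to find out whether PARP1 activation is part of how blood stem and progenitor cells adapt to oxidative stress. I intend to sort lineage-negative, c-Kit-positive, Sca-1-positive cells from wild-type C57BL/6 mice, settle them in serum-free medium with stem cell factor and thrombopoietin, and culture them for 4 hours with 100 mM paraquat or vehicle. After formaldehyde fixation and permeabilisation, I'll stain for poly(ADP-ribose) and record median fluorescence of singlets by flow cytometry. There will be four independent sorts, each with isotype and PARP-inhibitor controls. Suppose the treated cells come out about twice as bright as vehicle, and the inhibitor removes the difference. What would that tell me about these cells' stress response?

Let's follow a progenitor into the well. It meets 100 mM paraquat, roughly a hundred to a thousand times the usual culture doses. As the dichloride salt, that adds nearly 300 mOsm, about doubling the medium's osmolarity. Within minutes our cell shrinks. As paraquat enters, redox cycling drains NADPH and generates superoxide and peroxide. Over the following hours we expect DNA breaks, PARP activation, falling NAD and ATP, and progression towards death.

Could enough cells still be adapting at four hours? We would need most of them to be healthy to interpret the median that way, which is very unlikely at this dose. We then fix them without a viability stain, and our singlet gate admits dying cells too. The inhibitor confirms that the signal depends on PARP, but it would remove the signal from lethal damage equally well, and typical inhibitors also block PARP2.

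So the doubling would most likely show PARP activity during overwhelming oxidative and osmotic injury, and would not establish adaptation. We should check whether 100 µM was intended, titrate from roughly 10 µM to 1 mM, and add a fixable viability dye and earlier time points. At a dose that preserves colony formation after washout, we can then ask whether PARP inhibition or Parp1 loss impairs recovery.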